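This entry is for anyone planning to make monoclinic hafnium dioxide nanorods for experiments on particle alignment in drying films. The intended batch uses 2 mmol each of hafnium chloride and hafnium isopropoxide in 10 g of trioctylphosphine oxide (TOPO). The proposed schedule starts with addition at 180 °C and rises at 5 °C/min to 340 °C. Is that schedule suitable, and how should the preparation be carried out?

Use the schedule as written. It causes trouble when the target is tetragonal dots, because these precursors in TOPO give monoclinic rods on a slow ramp. Making the roughly 4 nm dots, whose phase assignment rests on diffraction, calls for adding the powder to solvent already at 340 °C. Here the target is monoclinic rods, which is exactly what the ramp delivers.

1. In a glovebox, mix 0.64 g of hafnium chloride with 0.95 g of hafnium isopropoxide isopropanol adduct. Seal the powder in a glass transfer vessel, because both compounds react with moisture in the air.
2. Degas 10 g of TOPO under vacuum at 120 °C for one hour in a 100 mL three-neck flask. This removes water and dissolved air before the precursors meet the solvent.
3. Switch to argon and bring the liquid to 180 °C. Work in a fume hood behind a shield, since the reaction releases flammable, corrosive vapors.
4. Stir vigorously and tip in the powder against an argon counterflow. Stirring disperses the solid, and the gas keeps air out while the neck is open.
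5. Heat at 5 °C/min to 340 °C, which takes 32 minutes. Control the rate from a probe in the liquid, as the mantle runs hotter than its contents.
6. Hold at 340 °C. Treat two hours as a first choice rather than a proven optimum, and follow the reaction with aliquots.
7. Cool to about 80 °C, where TOPO is still liquid, then wash with acetone and centrifuge to separate the crystals from the solvent.
8. Record the routine powder X-ray pattern for phase and electron micrographs for rod length and width, since the alignment work will need those dimensions.

Keep the 180 °C addition and the slow ramp as the standard procedure for all such rod batches.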